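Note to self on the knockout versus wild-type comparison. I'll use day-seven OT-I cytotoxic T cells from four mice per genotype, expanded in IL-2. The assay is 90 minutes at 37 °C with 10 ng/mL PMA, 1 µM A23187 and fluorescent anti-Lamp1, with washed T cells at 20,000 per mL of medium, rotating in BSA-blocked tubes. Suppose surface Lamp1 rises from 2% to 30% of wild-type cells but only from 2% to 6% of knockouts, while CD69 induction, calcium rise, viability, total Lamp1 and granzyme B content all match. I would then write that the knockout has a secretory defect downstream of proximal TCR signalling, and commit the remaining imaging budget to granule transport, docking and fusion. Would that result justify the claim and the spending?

Your claim depends first on whether the stimulus really bypasses proximal signalling. PMA activates PKC and RasGRP directly, and A23187 brings in calcium without needing the receptor, Lck, ZAP-70 or PLCγ1. A defect confined to those steps should therefore be rescued. Unequal stimulation could still fool you, but matching calcium and CD69 argue against it, and matching viability argues against selective ionophore toxicity.

I'd next ask whether the bypass is as clean in your tubes as it is on paper. PMA activates LFA-1, and crowded T cells can clump and signal to one another, so an adhesion defect could conceivably look like a secretory one. But your cells are washed, dilute and rotating in blocked tubes, with no targets or added antigen. There is little opportunity for sustained contact with either cells or plastic, so that explanation is weak here.

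Could the knockouts simply be poorer effectors with less to release? Equal granzyme B and total Lamp1 make that unlikely. Could they expose Lamp1 normally and retrieve it faster? The antibody is present throughout, so it labels Lamp1 during exposure and is carried inside with it, which makes the readout largely cumulative. Equal totals don't prove that the granules are correctly assembled, but a sorting fault that prevented release would still be a downstream secretory defect, and imaging the granules is how you would begin to see it.

Then there is the size of the effect. You would have a rise of 28 percentage points against 4, a sevenfold difference from the same baseline. Provided that pattern holds across the mice, four per genotype is reasonable. The assay doesn't form a polarised synapse, so it cannot tell you which step fails, nor exclude an additional proximal defect, but your sentence claims neither of those things.

So yes, I'm fairly confident that result would justify both. Write that the knockout has a secretory defect downstream of proximal TCR signalling, and put the imaging budget into granule transport, docking and fusion.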